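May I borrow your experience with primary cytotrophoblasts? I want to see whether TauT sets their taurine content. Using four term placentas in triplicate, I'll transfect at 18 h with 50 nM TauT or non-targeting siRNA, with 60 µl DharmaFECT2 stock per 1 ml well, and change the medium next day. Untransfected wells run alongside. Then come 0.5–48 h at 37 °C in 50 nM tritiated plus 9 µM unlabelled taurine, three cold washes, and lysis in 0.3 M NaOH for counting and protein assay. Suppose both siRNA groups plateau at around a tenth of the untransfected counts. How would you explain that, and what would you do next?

Most likely the transfection reagent has damaged the cells, and I would cut its dose before concluding anything about TauT.

The non-targeting group falls just as far, so I look for something both groups share. The siRNA at 50 nM is ordinary, but 60 µl of DharmaFECT2 per ml is roughly ten to thirty times the usual few microlitres. Overnight, that much cationic lipid should detach many cells and leave others leaky. Cells hold taurine against a steep gradient, so damaged ones will accumulate little and lose more during washing. Could dividing by protein rescue the comparison? It would allow for missing cells, but not for leaky ones.

Look at the wells and your protein values first, where I would expect obvious losses. Then titrate the reagent over roughly 1–5 µl per ml, including reagent-only wells and an LDH release assay. Choose a dose at which non-targeting cells accumulate taurine like untransfected ones, confirm TauT knockdown there, and repeat the time course, comparing the two siRNAs per milligram of protein.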